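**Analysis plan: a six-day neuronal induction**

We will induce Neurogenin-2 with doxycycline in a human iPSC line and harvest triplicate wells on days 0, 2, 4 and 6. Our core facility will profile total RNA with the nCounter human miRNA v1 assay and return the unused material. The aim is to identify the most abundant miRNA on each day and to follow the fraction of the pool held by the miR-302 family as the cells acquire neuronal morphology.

Counts arise only when the assay captures a miRNA, so a missed species silently inflates every other share. Limited evidence suggests that v1 can miss miR-124 even when it dominates neurons. We will therefore assay it by qPCR in every sample, whatever its count.

Two miRNAs well above background on both platforms, provisionally miR-302a and miR-96, will serve as anchors. Per sample, we will average anchor counts × 2^(anchor Cq − miR-124 Cq) across anchors. This approximate value, labeled qPCR-derived, will replace any failed reading before we recalculate all totals, shares and ranks.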